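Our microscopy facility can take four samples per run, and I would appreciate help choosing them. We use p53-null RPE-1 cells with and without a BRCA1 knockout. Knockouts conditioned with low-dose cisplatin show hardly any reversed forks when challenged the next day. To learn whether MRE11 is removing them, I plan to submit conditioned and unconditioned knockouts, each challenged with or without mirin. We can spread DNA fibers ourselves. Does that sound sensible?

Replace the two mirin samples with conditioned and unconditioned BRCA1-proficient cells, both challenged. Their reversed forks are protected, so a reduction after conditioning indicates that fewer form. Expect a small effect and repeat the run.

Your original design could show rescue under either explanation. Conditioning can boost PRIMPOL repriming, and mirin lowers the number of visible gaps, possibly rerouting those forks into reversal. Evidence for rerouting is thin, but your four samples couldn't exclude it.

Test degradation at your own bench. Under the same treatments, apply IdU for 20 minutes and CldU with cisplatin for 60, then compare IdU lengths in two-color tracts, with and without mirin. Unconditioned knockouts should show about 30% shortening that mirin blocks. If conditioned knockouts do too, degradation remains the likely explanation.

If their tracts remain long, extensive degradation is excluded. Reduced reversal in proficient cells and more internal daughter-arm gaps, away from junctions, would then support suppressed formation. Confirm the gaps with S1 nuclease, and check that removing PRIMPOL restores degradation in conditioned knockouts.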